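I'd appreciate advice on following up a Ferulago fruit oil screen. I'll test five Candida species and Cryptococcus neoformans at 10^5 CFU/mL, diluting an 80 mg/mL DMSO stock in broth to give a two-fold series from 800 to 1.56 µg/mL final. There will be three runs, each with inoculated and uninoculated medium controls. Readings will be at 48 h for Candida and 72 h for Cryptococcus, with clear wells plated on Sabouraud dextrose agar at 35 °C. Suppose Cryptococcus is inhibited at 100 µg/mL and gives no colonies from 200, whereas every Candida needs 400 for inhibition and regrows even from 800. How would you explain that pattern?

Your top concentration is a hundredfold dilution of the stock, so it contains 1% DMSO, and the solvent halves along with the oil. That is worth working out because your controls contain only medium. Cryptococcus is inhibited at 0.125% DMSO and killed at 0.25%, while Candida is inhibited at 0.5%. Stopping these yeasts generally takes several percent, and 1% is routine in antifungal susceptibility testing, so the solvent cannot account for your endpoints.

The pattern means that the oil is more active against your Cryptococcus strain. Its minimum inhibitory concentration is 100 µg/mL and its minimum fungicidal concentration is 200 µg/mL, a ratio of two that indicates fungicidal action. For Candida, the inhibitory concentration is 400 µg/mL and the fungicidal concentration exceeds 800 µg/mL, so the oil is fungistatic over the range tested. The fourfold gap in inhibition, repeated across three runs, exceeds the usual one-dilution variation, and the later Cryptococcus reading appropriately allows for its slower growth.

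Lipophilic oil constituents commonly disturb fungal membranes, so differences in membrane composition, efflux or stress tolerance could explain why Candida recovers while Cryptococcus dies, although these endpoints do not identify a mechanism. I would follow up with Cryptococcus, running time-kill curves at 100, 200 and 400 µg/mL, adding more isolates, and testing the major constituents identified by GC-MS.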